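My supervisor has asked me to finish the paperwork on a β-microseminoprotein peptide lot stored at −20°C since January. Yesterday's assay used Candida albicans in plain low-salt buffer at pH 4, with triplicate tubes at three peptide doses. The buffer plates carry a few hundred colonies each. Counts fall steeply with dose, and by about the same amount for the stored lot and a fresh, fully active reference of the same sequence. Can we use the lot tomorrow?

Each colony comes from a cell or small clump that survived the incubation, so a drop relative to buffer measures what the peptide can do as it comes out of the vial. I will average the replicates and calculate 100 × (1 − treated count / buffer count) at each dose.

Is there any reason to distrust that reading? These peptides sometimes stop killing in storage, probably because trace calcium binds them. Crowded peptide plates would therefore have been ambiguous, and I would have retested with equimolar EDTA against an EDTA-only control before calling the lot inactive.

Here the stored material already kills like the reference across the doses, in ordinary buffer. There is no missing activity for a chelator to recover, and calcium inhibition would not make a bad lot look good. Extra tubes could not change my decision.

I will enter the percentages, note the assay date and conditions, and approve the lot for tomorrow. The record will say that it passed as stored.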